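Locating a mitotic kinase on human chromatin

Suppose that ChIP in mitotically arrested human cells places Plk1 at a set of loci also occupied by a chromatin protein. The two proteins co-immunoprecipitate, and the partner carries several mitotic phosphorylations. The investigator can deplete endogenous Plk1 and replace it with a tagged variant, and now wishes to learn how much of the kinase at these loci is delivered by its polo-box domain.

The answer can depend heavily on the variant chosen. The customary one, H538A/K540M, disables the pincer that grips the phosphate. Yet a mutant that barely binds phosphopeptides in vitro may still dock in cells. Yeast Cdc5 without its pincer keeps half or more of its signal at cohesin sites, and loses nearly all only when the peptide-binding cleft is altered.

Therefore, compare the pincer variant with a cleft variant that includes the conserved tryptophan, W414 in Plk1. Deplete the endogenous kinase, match expression and mitotic stage, and at several loci calculate the retained fraction from ChIP/input values as (mutant − untagged)/(wild type − untagged). Signal that survives the pincer mutation but disappears with the cleft mutation points to residual docking.

Because cleft substitutions may impair folding, also replace the partner's candidate priming residues with alanine in groups, including those outside Cdk motifs, and verify that it stays on chromatin. The yeast precedent covers a single partner. The pincer mutation may suffice here, and the paired comparison will show whether it does.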